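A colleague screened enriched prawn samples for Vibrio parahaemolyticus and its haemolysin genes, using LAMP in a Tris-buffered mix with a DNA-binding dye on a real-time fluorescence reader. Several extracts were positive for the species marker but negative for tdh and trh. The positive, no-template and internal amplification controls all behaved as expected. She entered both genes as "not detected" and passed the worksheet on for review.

The reviewer considered whether product could have formed unseen. That happens when LAMP is read with a pH indicator: a primer set that runs weakly in food extract may make DNA without acidifying the tube enough to change its colour, so its negatives need another readout. Here, however, the instrument followed the DNA itself by fluorescence in a buffered mix, and there was no pH threshold to cross. With the controls in order, no extra gel or retest was called for. The reviewer approved "not detected", subject to the assay's usual detection limit.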